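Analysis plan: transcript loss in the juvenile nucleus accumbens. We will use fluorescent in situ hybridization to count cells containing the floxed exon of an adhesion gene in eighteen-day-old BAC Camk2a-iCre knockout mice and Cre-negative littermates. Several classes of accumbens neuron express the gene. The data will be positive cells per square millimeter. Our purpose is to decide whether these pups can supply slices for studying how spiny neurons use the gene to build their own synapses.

The gene is expressed beyond spiny neurons, and the driver is one that recombines in about 80% of cholinergic interneurons in rostral dorsal striatum by four to five weeks. That figure cannot simply be carried over to the accumbens or to younger pups, so we will measure recombination at our own site and age. A total count would not do this. Cholinergic cells are so scarce that all of them could lose the transcript with little effect on the total.

Reporter measurement. We will cross the driver to a Cre reporter, collect tissue on day eighteen, and identify cholinergic cells by choline acetyltransferase (ChAT). The labeled fraction of these cells, r, will be calculated separately for core and shell.

Primary measurement. Matched knockout and control sections will be probed for both ChAT and the floxed exon. A blinded scorer will count cells positive for each probe separately per square millimeter and record their overlap. Each pup will contribute one value per region. Loss of the exon from cholinergic cells, with their density maintained, will be read as deletion in surviving interneurons.

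Expected loss. Controls will provide f, the cholinergic fraction of exon-positive cells. Interneuron deletion alone would leave about 1 − f × r of positive cells once existing transcript has decayed. Because spiny neurons are also targeted, the total should fall further, so we will compare 1 − r with the proportion of expressing cholinergic cells that remain positive. Reporter and target loci can recombine at different rates, and the direct exon count will take precedence.

Decision. If spiny neurons lose the exon while cholinergic cells retain it, the slice work will proceed with these pups. If both lose it, we will treat the interneurons as possible contributors to any synaptic change and adopt a deletion more selective for spiny neurons.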